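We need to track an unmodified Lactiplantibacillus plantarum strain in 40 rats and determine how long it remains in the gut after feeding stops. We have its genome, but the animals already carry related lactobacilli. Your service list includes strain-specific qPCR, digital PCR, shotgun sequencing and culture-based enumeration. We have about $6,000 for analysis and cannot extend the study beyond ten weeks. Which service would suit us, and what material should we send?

Strain-specific qPCR is the best fit. Your genome lets us look for a target absent from related lactobacilli, and it is the most economical way to follow 40 rats over time.

Please send:

- The genome assembly and a live culture, for assay design and spiked fecal standards.
- Feces from untreated rats now, to check for cross-reaction before you dose.
- Two or three fresh pellets per rat per collection, in individual tubes, stored at -80°C and shipped on dry ice.
- If the rats are euthanized at the end, separate weighed contents of the proximal small intestine, ileum, cecum and colon, frozen likewise. Include fecal-negative rats, since a strain can remain inside without detectable shedding. With feces alone, you can report only how long it was shed.

Allow two weeks for validation, two for feeding and six for washout. Collect at baseline, on the last feeding day, and on washout days 1, 3, 7, 14, 28 and 42. Test baseline, the last feeding day, and days 3 and 7 first (160 samples), then choose the rest according to the results, reserving about 40 tests for final pellets and gut contents from eight rats. After setup, your budget allows under $25 per sample for 240 samples, so confirm a quote including extraction.

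Expect a detection limit around 10³ to 10⁴ cells per gram. Digital PCR can help with borderline samples, while shotgun sequencing is too costly and insensitive here. Because qPCR also detects dead cells, freeze a spare pellet in 20% glycerol so late positives can be checked by culture and colony PCR.

Change cages when feeding stops and frequently afterward, since rats eating old feces can mimic persistence.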